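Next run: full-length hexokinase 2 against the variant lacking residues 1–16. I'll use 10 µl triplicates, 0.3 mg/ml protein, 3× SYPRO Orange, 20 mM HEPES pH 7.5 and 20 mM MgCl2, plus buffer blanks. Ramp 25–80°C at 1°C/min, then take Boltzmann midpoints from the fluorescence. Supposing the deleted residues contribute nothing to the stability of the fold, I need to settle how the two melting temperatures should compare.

If residues 1–16 add nothing to fold stability, both proteins should melt at the same temperature. They are the mitochondrial targeting segment, and both constructs retain the two large domains whose unfolding supplies the signal.

Could the transition report aggregation instead? SYPRO Orange binds exposed hydrophobic surface, and a protein this large will probably aggregate when heated, so the midpoints are apparent values. However, aggregation normally follows unfolding and shows mainly as falling fluorescence after the peak. To separate the midpoints, it would have to affect one construct appreciably more during the rise. The tail is hydrophobic and might lift the starting baseline, but it is only 16 of about 917 residues, small beside the core exposed on melting. Both proteins also share the same low concentration (about 3 µM), buffer and ramp, so any shift should be largely common to them.

I'll subtract blanks and fit the rising transition up to the peak. The obvious reading holds: the melting temperatures should match within replicate scatter, roughly 0.5–1°C.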